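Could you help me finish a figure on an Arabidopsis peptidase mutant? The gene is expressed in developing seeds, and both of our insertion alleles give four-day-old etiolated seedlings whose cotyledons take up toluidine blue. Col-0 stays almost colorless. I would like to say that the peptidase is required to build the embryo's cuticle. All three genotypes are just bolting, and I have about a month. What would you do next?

Stain dissected embryos when they fill the seed but have not dried, because your seedlings might have become leaky after germination. Tag flowers and pick the age from a stained Col-0 series, since wild type only begins resisting dye around mid torpedo. Confirm that both alleles reach that same fully expanded stage.

Dip many uninjured embryos, in baskets, into 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20 for one minute, then give five tap-water washes. Blue mutants beside pale Col-0 support your claim. Equally pale embryos suggest later failure.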